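How far can you carry a number from the place where it was measured? A dose of the oxidant diamide that only delays Bacillus subtilis in broth can prevent every colony on agar. Probably a crowd of cells uses the chemical up, while an isolated cell keeps receiving more by diffusion. Plates need their own, much lower, dose.

Now take CT scanners that identify materials using two X-ray energies. Software written for iodine adjusts for body size, but calcium's signature changes less with size, so it gets overcorrected. In both cases, a setting carries an assumption about the material it was worked out on.

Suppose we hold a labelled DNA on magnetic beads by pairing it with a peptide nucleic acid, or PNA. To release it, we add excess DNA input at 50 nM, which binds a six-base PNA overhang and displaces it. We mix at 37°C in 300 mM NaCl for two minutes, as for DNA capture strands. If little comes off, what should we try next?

Look at where the six bases and two minutes came from. An inherited setting predicts the behaviour of its original material. DNA capture strands are our broth and our iodine, and PNA is the newcomer. If it exchanges more slowly, we could discard good beads for failing to meet another polymer's deadline.

In solution it is slower, probably in part because strong PNA–DNA pairs must be broken. All-DNA displacement levels off near six overhang bases and 10⁶ M⁻¹s⁻¹. With PNA, at this temperature and salt, the rate climbs through ten bases and only approaches 10⁵. On beads, that is a suspicion to test. So first sample the supernatant over at least an hour, using a heat-released portion to define complete recovery. Continued release would point to timing. Then order a ten-base overhang, budget roughly 8 to 26 minutes for 90% release, and extend that if the bead time course requires it.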